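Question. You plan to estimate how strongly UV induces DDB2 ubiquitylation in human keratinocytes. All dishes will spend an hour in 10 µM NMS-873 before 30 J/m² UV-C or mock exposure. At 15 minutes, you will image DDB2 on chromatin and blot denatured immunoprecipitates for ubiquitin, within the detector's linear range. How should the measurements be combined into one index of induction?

Model answer. Saturation can be dismissed, since detection is linear. More important is that every sample has its clearance machinery stopped before stimulation. A cell that cannot retrieve a limited modifier from old substrates may be unable to mount a new response, and no arithmetic reveals a handicap shared by all samples.

Here scarce ubiquitin would shrink the blot signal, while retained DDB2 would brighten the images. A combined index could conceal an underestimated response behind increased binding.

The two should stay separate, because p97 inhibitor pretreatment can leave more DDB2 on chromatin bearing less ubiquitin. As with proteasome inhibitors, depletion of free ubiquitin is the probable cause. Laboratories disagree about the effect, so add vehicle dishes, with and without UV, to check it. Divide each ubiquitin signal by recovered DDB2, then normalize to unirradiated vehicle. If pretreatment lowers the response, examine XPC conjugates and free ubiquitin for a general loss. Report induction from the vehicle pair, and report the imaging only as retention.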